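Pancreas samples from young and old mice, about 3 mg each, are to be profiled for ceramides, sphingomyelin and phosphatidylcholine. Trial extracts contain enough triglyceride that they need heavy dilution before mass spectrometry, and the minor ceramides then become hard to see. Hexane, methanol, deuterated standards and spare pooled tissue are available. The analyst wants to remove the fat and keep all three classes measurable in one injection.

The usual choice is to partition between hexane and 95% methanol and assume that ceramides accompany the phospholipids. That assumption fails because ceramides are only weakly polar and behave more like cholesterol.

Start with what the instrument sees. A lipid divides into an amount M in methanol and an amount H in hexane, and only M is injected. Its recovered share is therefore f = M/(M + H). If K is its concentration in methanol divided by that in hexane, and r is the hexane layer's volume divided by the methanol layer's, then f = K/(K + r).

Phospholipids have a large K, so modest solvent changes barely affect f. Ceramides divide between the layers, so their recovery responds strongly. Water drives dissolved hexane out of the methanol, probably making it a poorer solvent for both fat and ceramides.

With two volumes of hexane per volume of methanol, expect about a quarter less ceramide signal at 2% water than with dry methanol, and over half less at 5%. Short chains are not spared. Dry methanol carries fat over, but 2% water already excludes most triglycerides and cholesteryl esters. The procedure follows from that compromise.

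1. Add class-matched standards, including deuterated ceramide, before extraction. They correct losses but cannot restore sensitivity.
2. Give each dried extract 2 mL of hexane and 1 mL of methanol containing exactly 2% water by volume.
3. Vortex three times for 30 seconds and centrifuge for five minutes.
4. Save the hexane, dry the lower layer under nitrogen at 30°C, and reconstitute with less dilution than before.

These losses are approximate and rest on limited evidence. Partition your pool in triplicate at 0%, 2% and 5% water, and calculate f from both layers, correcting for dilution and response. Confirm that standards track native lipids, and choose the least water that removes enough fat.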